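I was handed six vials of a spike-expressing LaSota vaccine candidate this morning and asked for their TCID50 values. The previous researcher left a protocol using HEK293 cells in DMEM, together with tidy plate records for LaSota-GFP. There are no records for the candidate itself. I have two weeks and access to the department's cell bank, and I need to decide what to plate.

I should use adherent Vero in serum-free VP-SFM and look for aggregates and disrupted monolayers. Those tidy records only establish that the reporter is readable on HEK293. My candidate might just round a few cells there, and every positive I overlook would cut my estimate by about a quarter. DF-1 is no fallback, as it may show nothing.

I'll seed 15,000 cells in 100 µL per well, with glutamine. The following day I'll swap in 100 µL of tenfold dilutions containing 1 µg/mL TPCK-trypsin, in eight replicates, and give my mocks identical trypsin. Plates stay at 37°C for readings on days 4 and 7. My positive control must be the candidate, whose clumps may be smaller than the reporter's.

My log titer per mL will be x + S + 0.5, taking 10^−x as the last all-positive dilution and S as the summed positive fractions from it onward, inclusive.

The evidence is slim and doesn't separate cells from medium, so I'll also run one vial under both conditions in triplicate.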